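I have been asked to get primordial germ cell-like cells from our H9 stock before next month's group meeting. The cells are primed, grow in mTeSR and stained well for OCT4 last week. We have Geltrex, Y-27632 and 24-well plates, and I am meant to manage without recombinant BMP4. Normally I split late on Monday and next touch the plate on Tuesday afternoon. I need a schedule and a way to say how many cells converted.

I should put 4% Geltrex over the cells two hours after seeding, so Monday's split moves to the morning. Left until Tuesday, the same addition would give me epiblast-like cysts or amniotic tissue and no germ cell-like cells. Added early, it gives mixed cysts, in which amnion-like cells appear first and induce their neighbours, probably through BMP and WNT.

At 08:00 I will coat the wells with 1% Geltrex and leave them for an hour at 37°C. At 09:00 I will seed single cells at 30,000 per cm² in mTeSR with 10 µM Y-27632 and return them to the incubator.

The appointment I cannot miss is 11:00, when I gently swap in mTeSR with 4% (v/v) Geltrex, mixed cold. That tube needs 10 µM Y-27632 too. I habitually drop the inhibitor at the first change, but these cells will be only two hours past plating. It comes out on Tuesday at 09:00, when I feed with fresh 4% Geltrex medium, as I will every day afterwards.

Spare wells will show progress. I expect ISL1 by 24 hours and SOX17-positive, ISL1-negative cells at about 36 hours. One well gets 500 nM LDN193189 until Wednesday morning as a negative control, while the others stay free of BMP, WNT and TGF-β/NODAL inhibitors.

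On Thursday I will co-stain TFAP2C, SOX17 and NANOG, since SOX17 alone could be endoderm, and divide triple-positive cells by all cells. A few percent would be normal. Irregular cysts would be encouraging, but only the count settles it.

Nobody has shown that two hours is the exact optimum, and our lot is untested, so I will include wells overlaid at 12 and 24 hours. If my main wells are full of uniform cysts, I will check my times and Geltrex dilution first.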